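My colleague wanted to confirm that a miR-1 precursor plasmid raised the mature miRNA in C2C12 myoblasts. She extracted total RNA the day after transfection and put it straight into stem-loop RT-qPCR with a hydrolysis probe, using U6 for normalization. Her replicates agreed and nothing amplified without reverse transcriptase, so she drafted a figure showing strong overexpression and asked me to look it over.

The figure may partly reflect plasmid carried into the extract. These assays can respond to DNA encoding the precursor, and the probe does not prevent it. Her negative control omits the very enzyme on which most of that response depends. She should return to the RNA, prepare DNase-digested and mock-digested samples side by side, and reverse transcribe equal amounts. Using ΔCt = Ct(miR-1) − Ct(U6), the overstatement is about 2^(ΔCt treated − ΔCt mock), so a three-cycle shift would mean eightfold. She should then redraw the figure from the digested samples.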